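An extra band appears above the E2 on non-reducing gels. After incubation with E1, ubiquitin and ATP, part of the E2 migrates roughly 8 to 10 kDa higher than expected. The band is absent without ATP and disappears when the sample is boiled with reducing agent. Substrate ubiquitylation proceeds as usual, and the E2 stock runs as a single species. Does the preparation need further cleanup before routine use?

No, the preparation needs no further cleanup. The extra band is the E2 carrying ubiquitin as a thioester on its active-site cysteine, which is the normal reaction intermediate. Ubiquitin adds about 8.6 kDa, charging requires ATP, and boiling with reducing agent breaks the linkage. With a single species in the stock and normal substrate ubiquitylation, you have good evidence of a clean, active enzyme.

It is also normal for only part of the E2 to shift, since the thioester hydrolyses during the reaction and sample handling.

Store single-use aliquots at −80 °C and keep this gel as a reference, because the same charging assay is a convenient activity check for future batches. When you want to see the thioester, quench in non-reducing SDS buffer and run the samples promptly without boiling. For routine substrate assays, use reducing buffer so that charged E2 isn't mistaken for product on a ubiquitin blot.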